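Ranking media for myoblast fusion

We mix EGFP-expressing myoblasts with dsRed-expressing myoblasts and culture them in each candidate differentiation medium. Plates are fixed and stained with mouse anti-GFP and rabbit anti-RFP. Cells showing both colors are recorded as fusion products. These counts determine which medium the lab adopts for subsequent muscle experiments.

1. Stain and image EGFP-only wells identically, including both primaries. Some rabbit anti-RFPs also label EGFP, so unfused green cells can pass as fusion products and make poor media look effective.
2. Inspect those wells for red at every green intensity. Red-only cells in mixed wells prove nothing about this error, because they occur regardless.
3. If red appears and depends on anti-RFP, validate another antibody or use native dsRed, which avoids the binding but may miss dim cells.
4. Rank media only after recounting with clean controls, since even near-total overlap could otherwise be false.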